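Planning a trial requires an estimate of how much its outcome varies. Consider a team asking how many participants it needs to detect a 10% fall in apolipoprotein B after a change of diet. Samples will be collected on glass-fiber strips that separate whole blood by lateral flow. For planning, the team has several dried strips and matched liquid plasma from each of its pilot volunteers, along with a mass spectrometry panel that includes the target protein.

The required sample size is roughly proportional to the outcome's variance, and some of that variance depends on how the strips are cut. Protein recovery per area can be nearly twofold higher within 5 mm of the red cells than in the remaining plasma, where it tapers gradually. Pieces taken at convenient spots thus mix position with biology and can inflate the enrollment estimate. Sampling must be settled first.

Start by measuring adjacent 5 mm segments, counted from the red-cell edge, on triplicate strips from at least two people. Find where raw recovery per area flattens. This check matters because the pattern is unexplained and sparsely documented. It needs repeating for different membranes, loading volumes, unusual hematocrits or short plasma zones, and the distances do not transfer to ordinary dried blood spots.

Next, unless the map disagrees, discard the band nearest the cells and extract a single full-width segment spanning 5 to 20 mm. Use exactly this window in the trial. Estimate its plasma volume by multiplying its area by a factor calibrated against the liquid samples.

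Then plot each protein's relative departure from its replicate mean, one strip at a time. A shared offset calls for the correction normalized response = response × (mean total protein across strips / this strip's total protein). Average over replicates of one blood sample, and preserve the original values. Forcing everyone to the same total would remove real variation.

Confirm that the target's replicate coefficient of variation is below 20%, and inspect its strip-to-liquid ratio across volunteers, since panel-wide correlation can mask bias. Red-cell proteins often read high, and hydrophilic or nucleic-acid-binding proteins may read low.

Finally, calculate the between-person standard deviation, s, with the replication planned for the trial. For two independent groups, 80% power and two-sided 5% significance, each group needs about 16 × (s/d)² people, where d is 10% of the mean concentration.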